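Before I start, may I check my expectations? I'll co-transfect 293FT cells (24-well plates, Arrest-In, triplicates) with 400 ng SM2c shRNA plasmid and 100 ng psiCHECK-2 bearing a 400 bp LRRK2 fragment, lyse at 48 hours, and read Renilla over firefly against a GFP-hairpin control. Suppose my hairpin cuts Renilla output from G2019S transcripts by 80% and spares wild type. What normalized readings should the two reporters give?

The main thing that could blunt your readings is cells taking up the reporter without the hairpin plasmid. If they supplied a quarter of the signal, a true 0.20 would read as 0.40. However, Arrest-In packages premixed plasmids together, transfected cells receive many copies, and your hairpin plasmid is in fourfold excess by mass. Reporter-only cells should therefore be rare and dim. Even a rough allowance of 5% of the signal would move the reading only to 0.24.

The reagent and hairpin expression could also stress the cells, while the large T antigen in 293FT can amplify plasmids carrying an SV40 origin. Both luciferases sit on one plasmid, though, so copy number, cell number and lysis efficiency largely cancel. The GFP-hairpin wells share the same treatment, and that hairpin has no intended target in either reporter. Firefly is transcribed separately, so cleavage of the Renilla-LRRK2 message leaves it intact.

With each reporter's Renilla/firefly ratio divided by that of its own GFP-hairpin control, you should get about 0.20 for G2019S and about 1.0 for wild type, a roughly fivefold discrimination. Just mix the two plasmids before adding Arrest-In.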